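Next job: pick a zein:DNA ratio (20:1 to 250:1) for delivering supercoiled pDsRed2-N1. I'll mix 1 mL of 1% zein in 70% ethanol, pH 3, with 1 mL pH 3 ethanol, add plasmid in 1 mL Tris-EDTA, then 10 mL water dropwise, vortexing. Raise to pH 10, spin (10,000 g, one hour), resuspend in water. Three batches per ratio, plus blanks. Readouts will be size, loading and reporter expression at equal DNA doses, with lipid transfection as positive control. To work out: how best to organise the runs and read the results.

Could preparation destroy the supercoils? Acid exposure is brief and tempered by Tris, pH 10 is well below the roughly pH 12 needed for denaturation, and a plasmid this small tolerates vortexing. Occasional nicks would barely affect expression, so this should not change the ranking.

With 10 mg zein, DNA input runs from 500 µg (20:1) to 40 µg (250:1). Prepare one batch of every ratio on each of three days, in random order, treating batches as replicates. Dose by measured loading, with zein-matched blanks and the lipid control on each plate.

Pick the ratio with the highest reproducible expression, breaking ties by smaller, more uniform spheres and better loading.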